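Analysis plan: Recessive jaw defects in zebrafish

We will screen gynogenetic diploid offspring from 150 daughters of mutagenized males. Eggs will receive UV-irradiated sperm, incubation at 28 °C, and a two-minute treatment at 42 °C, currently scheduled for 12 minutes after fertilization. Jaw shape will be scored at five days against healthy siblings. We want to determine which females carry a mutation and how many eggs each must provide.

Egg requirements will depend on shock timing, because treatment damage removes scorable larvae. Among embryos normal at one day, roughly 60% inflate swim bladders following an 18-minute start, versus 40% following a 12-minute start. That advantage may or may not persist per egg.

We will therefore first split several unmutagenized clutches equally between these times, confirm ploidy by chromosome spreads, and divide larvae with swim bladders by eggs treated. Required eggs will equal required larvae divided by this yield. We will screen at 18 minutes if its yield is higher, and otherwise at 12.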